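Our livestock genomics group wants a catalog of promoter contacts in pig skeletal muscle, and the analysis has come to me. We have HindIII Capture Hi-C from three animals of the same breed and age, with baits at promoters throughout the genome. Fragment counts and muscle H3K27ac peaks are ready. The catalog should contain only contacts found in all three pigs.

Everything turns on what I count as "found in all three". Each library samples few of the available ligation products, so one loop can peak on a different fragment in each pig. A strict intersection would lose it and make sampling noise look like animal variation.

After dropping trans and bait-to-bait contacts, I'll call each animal with ChiCMaxima. For every call, I'll find the distance to the closest call at that bait in each other pig. Those distributions will set my tolerance, probably around 20 kb. A contact enters the catalog only if both other animals support it within that distance. I'll give exact and tolerant agreement, stating the denominators.

Would another caller solve this? GOTHiC gives roughly 50% exact agreement between replicates against under 10% for ChiCMaxima, but its calls can overlap active chromatin less often.

Findings differ across labs and may not transfer to pig muscle, so I'll compare H3K27ac enrichment with and without the tolerance as an indirect check. Entries will describe contacted regions, since 20 kb is too broad to identify individual enhancers.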